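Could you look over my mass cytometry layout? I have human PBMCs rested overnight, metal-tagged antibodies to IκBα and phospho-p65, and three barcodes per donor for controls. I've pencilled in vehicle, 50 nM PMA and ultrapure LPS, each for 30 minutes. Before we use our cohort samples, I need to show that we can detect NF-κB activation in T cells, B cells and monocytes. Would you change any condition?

Most people would first add ionomycin to the PMA, expecting only a fraction of T cells to respond otherwise. That expectation comes from cytokine assays. Protein kinase C can activate IκB kinase without an ionophore, so PMA by itself should move essentially every T cell and B cell. Detecting metals does not change that biology, and your layout can stay.

Give the cells vehicle, 50 nM PMA or 100 ng/mL ultrapure LPS for 30 minutes at 37°C. Fix immediately, then barcode, pool, permeabilize with cold methanol and stain with clones validated for that treatment.

Compare each lineage with the same donor's vehicle barcode. Under PMA, the entire T and B cell distributions should fall in IκBα and rise in phospho-p65, although they may still overlap baseline. Monocytes will show little change, so judge them by LPS, which leaves lymphocytes unshifted.

These expectations rest on limited fluorescence data. Run spare cells first to learn how large each shift is on your instrument.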